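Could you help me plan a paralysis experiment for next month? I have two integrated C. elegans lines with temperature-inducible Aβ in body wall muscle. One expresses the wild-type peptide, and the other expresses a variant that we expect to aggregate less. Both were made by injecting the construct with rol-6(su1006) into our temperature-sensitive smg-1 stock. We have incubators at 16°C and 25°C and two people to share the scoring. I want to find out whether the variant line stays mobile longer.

Most people would begin by running the two lines side by side and comparing their paralysis curves, and that is the right plan here. It would mislead if one line were a Roller and the other carried intestinal GFP, because Rollers paralyze later with the same construct and can seem protected. Yours share both marker and background, so your wild-type line is already the proper reference.

1. Grow synchronized worms at 16°C and transfer them to 25°C as third-stage larvae.
2. Use a pilot to choose a first observation between 12 and 18 hours after transfer, and then count paralyzed worms every two hours.
3. Follow three populations of each line, with more than 100 animals per line altogether, and do the experiment at least three times.
4. Find when half of each line is paralyzed, and take variant minus wild type within each experiment. A positive difference means that the variant stays mobile longer.
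5. Blot for total Aβ at about 24 hours, normalized to loading, to see whether lower expression could explain any delay.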